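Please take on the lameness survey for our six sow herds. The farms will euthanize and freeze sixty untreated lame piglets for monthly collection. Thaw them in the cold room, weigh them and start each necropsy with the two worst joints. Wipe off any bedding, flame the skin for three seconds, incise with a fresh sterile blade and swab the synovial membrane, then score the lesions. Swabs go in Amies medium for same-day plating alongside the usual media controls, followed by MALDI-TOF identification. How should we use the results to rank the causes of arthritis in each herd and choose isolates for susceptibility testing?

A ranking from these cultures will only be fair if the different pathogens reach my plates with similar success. It also requires that what grows came from the joint, so which control would tell me if it came from the skin? Media controls never touch the carcass, and a sterile blade can carry surface organisms inward. That gives me grounds for suspicion, but the extent has had to be measured experimentally. Thawed piglets commonly yield mixed flora after flaming alone, and Staphylococcus hyicus often grows from normal-looking joints too. Adding alcohol appears to roughly halve mixed growth, although the evidence is limited.

I will disinfect each site with 70% alcohol and flame only once it has dried and the alcohol is well away. A normal-looking joint, swabbed first in the same way, will reveal the remaining background. For each herd, I will count piglets with substantial pure growth from a diseased joint, giving most weight to species that are rare in controls. I will test one such isolate per species per piglet, list mixed cultures as unresolved and treat close ranks as ties.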